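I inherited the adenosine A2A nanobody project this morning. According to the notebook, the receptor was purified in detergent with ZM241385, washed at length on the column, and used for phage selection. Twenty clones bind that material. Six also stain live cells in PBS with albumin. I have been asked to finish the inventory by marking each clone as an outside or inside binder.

I can't label the fourteen negatives yet. Despite that washing, some might grip the outer face only alongside a drug. I'll restain all twenty with vehicle, ZM241385 itself, an agonist, and two dissimilar antagonists. I'll preload cells at 10 µM and maintain 5 µM through acquisition, raising both if occupancy, L/(L + Kd), falls below about 99%. My wash buffers need drug too, or I could lose the very binding I'm seeking. Receptor-negative cells get matching treatments. Anything still dark stays unassigned until I've tried permeabilized cells.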